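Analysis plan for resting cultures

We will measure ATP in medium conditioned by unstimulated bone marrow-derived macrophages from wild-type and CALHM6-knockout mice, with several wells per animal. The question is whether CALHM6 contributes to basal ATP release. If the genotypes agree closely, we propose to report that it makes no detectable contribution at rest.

The natural first choice is a direct comparison of genotypes, and it is appropriate here. A negative misleads when brief calcium removal is used to dismiss CALHM6 altogether, because that misses the release seen over hours with poly(I:C) and LPS. Our claim concerns only unstimulated cells, in which the protein is undetectable and even a three-hour collection gives similar ATP in both genotypes.

We will average wells within each mouse and estimate the genotype difference with its confidence interval. Close agreement will be reported as no detectable contribution to basal release.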